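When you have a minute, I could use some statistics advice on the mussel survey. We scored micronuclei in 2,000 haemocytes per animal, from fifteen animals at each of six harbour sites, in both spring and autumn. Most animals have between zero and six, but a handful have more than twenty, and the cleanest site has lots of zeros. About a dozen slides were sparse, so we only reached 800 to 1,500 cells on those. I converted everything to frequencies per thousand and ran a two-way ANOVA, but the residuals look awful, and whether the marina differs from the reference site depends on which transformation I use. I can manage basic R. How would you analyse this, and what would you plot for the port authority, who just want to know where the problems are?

I'd analyse the raw counts with a negative binomial model. It accommodates zeros and skew without transformation, and an offset lets you keep the sparse slides.

1. With one row per animal, load glmmTMB and fit `m <- glmmTMB(mn ~ site * season + offset(log(cells)), family = nbinom2, data = d)`.
2. Check it with `plot(DHARMa::simulateResiduals(m))`. Many zeros are expected at a clean site, so you probably won't need zero inflation.
3. Load emmeans and get rates per thousand with `e <- emmeans(m, ~ site | season, offset = log(1000), type = "response")`.
4. With the reference as your first site level, `confint(contrast(e, "trt.vs.ctrl"))` gives rate ratios with intervals adjusted for multiple comparisons. Average over seasons if the site pattern is similar in both.
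5. Have the highest slides rescored blind, since granules and viral inclusions can mimic micronuclei. Keep confirmed counts, but refit without them as a check. If the marina difference disappears, say that it rests on a few animals.

Give the port authority a harbour map with sites coloured as elevated, uncertain or similar to reference. Beside it, plot each site's ratio and 95% interval by season, with a line at one and the axis labelled "times the reference level". Mention that micronuclei show where the damage is, but identifying the pollutant takes chemistry.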